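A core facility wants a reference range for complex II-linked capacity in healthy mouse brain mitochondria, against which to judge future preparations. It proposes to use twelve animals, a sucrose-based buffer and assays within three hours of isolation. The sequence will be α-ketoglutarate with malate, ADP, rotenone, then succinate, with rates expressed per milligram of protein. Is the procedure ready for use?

Begin by noticing that several reactions will run in succession with nothing taken away. A catalyst surrounded by leftover products may be held back by them, however much fuel it receives. A platinum and nickel glucose electrode fades over repeated scans, possibly because the product of sugar oxidation clings to the nickel, and its strong pretreatment pulse does not stop the decline.

Here the catalyst is succinate dehydrogenase, and the lingering inhibitor is probably oxaloacetate. Rotenone curbs its production from malate but leaves aspartate aminotransferase working, and α-ketoglutarate drives that enzyme towards oxaloacetate. The range could lie 40% or more below one obtained with glutamate, and a moderately impaired preparation might pass as normal.

Substrates given before rotenone still shape the succinate rate, so the facility should establish its range with glutamate present. Use 10 mM glutamate and 2 mM malate without α-ketoglutarate, followed by 2 mM ADP and 10 mM pyruvate. Add about 1.5 µM rotenone and 10 mM succinate, and read the plateau. Assay every later preparation identically. Values obtained with α-ketoglutarate must be remeasured rather than multiplied by a correction factor, since suppression can vary between groups.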